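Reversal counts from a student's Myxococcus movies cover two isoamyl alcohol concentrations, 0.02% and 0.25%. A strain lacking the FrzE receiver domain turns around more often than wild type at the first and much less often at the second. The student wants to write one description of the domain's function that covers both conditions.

Write the signal schematically as S = dose response × amplification ÷ inhibition. Losing a brake raises S at both doses. If reversal frequency always rose with S, the mutant could never fall below wild type. A purely inhibitory domain therefore requires frequency to drop when S becomes excessive.

It follows that reducing amplification should bring reversals back. Delete the amplifier FrzZ from the mutant and compare reversals per tracked minute at 0.25%. An increase supports one inhibitory role at both doses, whereas weak signaling predicts no increase. This tests for overload without revealing its molecular mechanism.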